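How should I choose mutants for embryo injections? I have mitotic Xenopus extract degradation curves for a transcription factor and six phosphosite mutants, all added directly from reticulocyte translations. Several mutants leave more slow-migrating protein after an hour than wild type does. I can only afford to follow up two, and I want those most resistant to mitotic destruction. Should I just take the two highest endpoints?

Check those endpoints before ranking them. Reticulocyte kinases may prephosphorylate your variants unequally, giving some a shortcut to a hyperphosphorylated form that escapes degradation. Treat a portion of each with alkaline phosphatase beads (30 minutes, 37°C) until it runs as its fastest band. Remove the beads on a desalting spin column, then assay beside desalted, untreated portions in one extract, summing all bands. If treatment shrinks the residues, rank using the treated curves. Otherwise keep your ranking. Such protection is known for only one factor and is unproven in cells.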